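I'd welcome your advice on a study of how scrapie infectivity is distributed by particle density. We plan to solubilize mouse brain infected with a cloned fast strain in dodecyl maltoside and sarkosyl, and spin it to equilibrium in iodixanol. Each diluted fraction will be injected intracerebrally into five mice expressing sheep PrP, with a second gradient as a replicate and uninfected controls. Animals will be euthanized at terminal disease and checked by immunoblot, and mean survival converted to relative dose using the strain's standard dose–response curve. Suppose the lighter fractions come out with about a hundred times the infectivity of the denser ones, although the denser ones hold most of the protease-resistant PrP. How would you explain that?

At equilibrium, particles settle where their buoyant density matches the medium, so their position reflects composition and hydration rather than size. The immunoblot then measures the amount of protease-resistant PrP, while the bioassay measures the ability to start an infection. These need not track each other, because PrP assemblies can differ greatly in activity per unit of protein.

The step I would weigh is the conversion of survival to dose, which is fairly imprecise with five mice per group. However, a hundredfold difference usually shifts survival by something like a couple of weeks, whereas mice given a fast strain tend to reach the endpoint within days of one another. With a cloned strain, its own standard curve and agreement between gradients, that uncertainty could alter the exact ratio but would not erase the difference.

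I would conclude that most of the infectivity belongs to a minor, low-density population of PrP assemblies, while the dense bulk of protease-resistant PrP is much less infectious per molecule. The likeliest reason for the buoyancy is lipid or detergent that remains bound to those assemblies. Their greater activity could reflect more seeding particles per unit mass or some protease-sensitive infectious PrP, although density alone does not distinguish these explanations.

Plot relative infectivity and protease-resistant PrP against measured density, and report their ratio for each fraction, describing the hundredfold figure as approximate.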